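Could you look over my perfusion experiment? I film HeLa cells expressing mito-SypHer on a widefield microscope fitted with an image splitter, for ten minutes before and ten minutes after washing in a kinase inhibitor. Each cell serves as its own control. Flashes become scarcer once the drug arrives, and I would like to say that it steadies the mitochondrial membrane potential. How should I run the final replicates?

Put TMRM on the other half of your splitter, and make that the channel in which you find events. Flashes are pH responses to depolarizations, and a drug, like a knockout, can suppress the response while depolarizations continue or even multiply. Using each cell as its own control cannot reveal that.

1. Start with 4 nM TMRM in every perfusate. Acquire both colors simultaneously at 37°C, at one frame per second or faster.
2. With SypHer hidden, mark sudden, reversible TMRM losses that exceed baseline noise, counting each synchronous region once.
3. Reveal SypHer and score whether it rises there within about a frame of onset.
4. For each cell, before and after the drug, report depolarizations per minute and the fraction accompanied by a flash.

Your claim needs the depolarization rate to fall. If only the fraction falls, the drug has weakened the pH response. Examine cell health too, since early apoptotic stress does this.

Experience differs between labs, so run a vehicle perfusion and verify that roughly nine in ten drops flash throughout.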